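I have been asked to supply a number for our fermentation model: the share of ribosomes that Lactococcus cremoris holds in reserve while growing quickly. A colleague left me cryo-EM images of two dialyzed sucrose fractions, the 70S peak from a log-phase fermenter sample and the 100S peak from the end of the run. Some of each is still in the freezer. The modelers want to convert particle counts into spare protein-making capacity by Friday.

Before counting anything, I need to settle what a pair in these images means. It would be easy to enter zero dimers for the 70S tube. But this organism makes long-form hibernation promoting factor (HPF), which comes as a dimer. One ribosome could carry it down the gradient and later catch an empty ribosome with the unused binding domain. I may find plenty of authentic 100S particles that were separate when the fraction was collected. Entering zero could misdescribe the sample, and calling those pairs a cellular reserve could mislead the model.

I will first look through both datasets, without suspecting swapped tubes merely because they look similar. In a subset of each, I will annotate dimers (D) and monomers (M) and calculate 2D/(2D+M), the proportion of imaged ribosomes that are paired.

Next I will score the autopicker against my annotations. The sparse middle of a dimer throws off centering, and classification may not clear out monomers, so I am prepared to pick manually.

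To exclude coincidental neighbors, I want to see the same 30S–30S contact repeatedly, allowing for several rotational states. I will classify the two sets jointly with their sources recorded, pool them if they share classes, and refine with a soft mask on one subunit to limit blurring. Any dimer-free baseline will have to come from an HPF deletion or a truncation removing its C-terminal dimerization domain.

Late pairing is only the likely explanation, with narrow evidence behind it. I will therefore put leftover dialyzed 70S on a fresh gradient and request mass spectrometry for HPF. Material at 100S would show that dimers exist before grid making.

On Friday I will report grid proportions and explain that they cannot set the reserve parameter. I cannot even use them as a proxy for HPF abundance, since excess HPF should occupy the vacant partners and favor monomers again.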